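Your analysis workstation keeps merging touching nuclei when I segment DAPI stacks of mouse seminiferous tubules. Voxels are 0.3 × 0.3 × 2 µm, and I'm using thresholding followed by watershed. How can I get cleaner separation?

The likeliest problem is your 2 µm z-step, which leaves few slices per nucleus and often misses the boundaries between them. Check an XZ view: if nuclei merge mainly in depth, suspect sampling or calibration. If they merge within single planes, suspect the mask or seeds.

1. Confirm that the distance transform uses your true voxel dimensions, since assuming cubic voxels distorts the seeds.
2. Subtract background, blur by about one pixel in XY, and try a local threshold. Fill holes so that patchy spermatocyte nuclei remain whole.
3. Use marker-controlled watershed, lowering the seed prominence or minimum spacing until each nucleus gets one seed. Start with roughly 3 to 4 µm spacing. Tubule nuclei vary widely in size, so watch for large ones splitting.
4. If merging persists, try Cellpose in 2D and stitch the slices, starting with a stitch threshold around 0.3. This often suits coarse stacks better than full 3D, where you would set anisotropy to 6.7.
5. If you can reimage, use 0.5 to 1 µm steps with a high-NA objective and a pinhole of one Airy unit. Interpolating won't recover missing boundaries.

Compare settings against a few hand-counted crops from different tubule stages. Elongated spermatids usually need separate settings, so exclude them if you don't need them.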